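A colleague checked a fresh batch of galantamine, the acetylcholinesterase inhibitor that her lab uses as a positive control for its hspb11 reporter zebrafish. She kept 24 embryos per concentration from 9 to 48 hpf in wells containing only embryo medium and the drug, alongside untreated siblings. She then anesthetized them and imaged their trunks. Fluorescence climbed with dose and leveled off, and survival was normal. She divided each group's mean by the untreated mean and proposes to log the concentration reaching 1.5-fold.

Her analysis is appropriate, and she can go ahead. The thing to check in any such run is whether the embryos could move while the stimulus acted. The hspb11 reporter seems to follow muscle hyperactivity, so tricaine given during a drug exposure or a mild heat pulse can hide a real response. Here the exposure wells held only medium and galantamine. Anesthesia came after the fluorescent protein had accumulated, so it could not have blocked induction.

The untreated siblings are the right denominator, and mean treated fluorescence divided by mean untreated fluorescence is the right measure. She should confirm that 1.5-fold lies beyond the variation among her controls, fit the ratios against concentration, and read off where the curve first crosses that value. These curves sometimes turn downward at high doses, but hers reaches a plateau, so an ordinary sigmoid will serve.

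She can enter that concentration in the batch record, noting that survival was normal across the tested range. This routine check needs no further groups.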